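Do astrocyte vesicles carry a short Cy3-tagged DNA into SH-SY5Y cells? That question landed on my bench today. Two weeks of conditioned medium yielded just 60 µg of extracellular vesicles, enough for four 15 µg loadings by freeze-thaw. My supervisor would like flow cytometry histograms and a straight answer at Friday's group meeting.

The decisive choice comes right after loading. One trip through the ultracentrifuge might leave hardly any vesicle-bound Cy3, and I would wrongly report no delivery. That risk is thinly documented, but I would need bead-capture readings from before and after a spin to trust my recovery.

So the cells will receive the full mixture, free DNA included. Parallel wells will receive an equal total amount of DNA in equal buffer and volume, without vesicles. On Friday I will overlay those histograms and report how much fluorescence the vesicles add.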